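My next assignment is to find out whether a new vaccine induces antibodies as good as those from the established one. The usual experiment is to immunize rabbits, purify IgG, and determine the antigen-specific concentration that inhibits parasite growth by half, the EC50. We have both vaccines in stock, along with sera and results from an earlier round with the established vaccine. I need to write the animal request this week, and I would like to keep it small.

Can the stored sera replace a group? They cannot, because dividing by specific IgG corrects only for antibody quantity. Quality itself can differ two- to threefold between cohorts given the same vaccine, in either direction, and re-assaying leaves that intact.

I will therefore request one batch, randomized among new vaccine, established vaccine on its original regimen, and negative controls. They will share a facility, an immunization period and the interval from last dose to bleed. For n per group, I want t × s × √(2/n) well below my log equivalence margin, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

My answer will be the concurrent groups' geometric mean EC50 ratio with its confidence interval.

The cohort effect rests on little evidence, so I will check it with the archive, assayed alongside but never pooled. Comparing its old and repeated results tests for drift or storage damage. If those agree, a difference from the fresh comparator points to cohort or vaccine lot.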